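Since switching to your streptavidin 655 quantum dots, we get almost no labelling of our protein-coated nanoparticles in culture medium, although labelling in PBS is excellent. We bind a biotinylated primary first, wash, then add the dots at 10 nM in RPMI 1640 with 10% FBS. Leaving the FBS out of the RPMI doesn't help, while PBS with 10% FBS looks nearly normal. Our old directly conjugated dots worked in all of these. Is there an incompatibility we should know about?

Yes, the problem is almost certainly the free biotin in RPMI 1640. The standard formulation contains 0.2 mg/L, or about 800 nM, which is roughly 80 biotin molecules per dot at 10 nM. That is enough to fill the streptavidin sites, essentially irreversibly, before the dots reach your primary. FBS contributes far less biotin, which explains why PBS with serum works, and your directly conjugated dots never depended on biotin binding.

The simplest fix is to stain in a biotin-free medium, such as standard DMEM with 10% FBS, keeping the dots at 10 nM. Check the formulation, because DMEM/F-12, IMDM and alpha-MEM do contain biotin. Make a fresh dilution from stock, as washing will not rescue dots that have already been in RPMI.

If the experiment needs RPMI, you have several options:

- If you can label beforehand, stain in PBS with 1% BSA for 30–60 minutes, wash, and transfer to RPMI. The bound complex should withstand free biotin over a typical experiment lasting several hours.
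- If labelling must happen in the medium, use biotin-free RPMI, ideally with dialysed FBS, and rinse away any ordinary RPMI first.
- If the medium cannot change, preassemble the dots and primary in PBS, then block spare sites with excess biotin. Start near one antibody per dot and check for aggregates, since antibodies carrying several biotins can crosslink the dots.
- For routine labelling during culture, directly conjugated dots remain the most dependable choice.

I would avoid simply adding more dots, as overcoming that much biotin would be expensive and raise the background.

You can confirm the cause in one run by staining in PBS, PBS with 0.2 mg/L biotin, and RPMI, with a no-primary control for background. The spiked PBS should fail just as RPMI does. If it still labels well, send us those results, the dot lot number and your medium formulation, and use PBS staining in the meantime.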